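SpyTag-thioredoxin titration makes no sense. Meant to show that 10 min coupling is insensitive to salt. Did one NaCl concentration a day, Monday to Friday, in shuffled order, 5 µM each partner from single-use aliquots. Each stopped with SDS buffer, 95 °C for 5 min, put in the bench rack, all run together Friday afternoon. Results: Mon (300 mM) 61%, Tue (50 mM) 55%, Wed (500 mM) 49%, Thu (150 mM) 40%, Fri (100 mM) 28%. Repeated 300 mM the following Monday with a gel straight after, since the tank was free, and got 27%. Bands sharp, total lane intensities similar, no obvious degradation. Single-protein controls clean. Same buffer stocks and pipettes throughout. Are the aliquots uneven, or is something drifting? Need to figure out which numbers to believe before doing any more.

Believe Friday's 28% and the fresh 27%, and treat the others as upper bounds. They very probably kept coupling in the rack, because SpyCatcher can regain activity after boiling in SDS, possibly by refolding. Zero to four days of waiting gives 28, 40, 49, 55 and 61%, an order that uneven aliquots would hardly produce. Your two good points suggest little salt effect between 100 and 300 mM.

1. Rerun the leftover Monday repeat after a few days on the bench. A rise from 27% confirms the cause.
2. Redo all five concentrations in one session, in triplicate, timed to finish together and loaded straight after boiling. Include a zero made from separately boiled partners.
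3. If samples must wait, try stopping with a 20-fold excess of free SpyTag peptide in the SDS buffer, then boil and store at -80 °C. This isn't proven, so first check that stored and fresh aliquots agree and a stored zero stays clean.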